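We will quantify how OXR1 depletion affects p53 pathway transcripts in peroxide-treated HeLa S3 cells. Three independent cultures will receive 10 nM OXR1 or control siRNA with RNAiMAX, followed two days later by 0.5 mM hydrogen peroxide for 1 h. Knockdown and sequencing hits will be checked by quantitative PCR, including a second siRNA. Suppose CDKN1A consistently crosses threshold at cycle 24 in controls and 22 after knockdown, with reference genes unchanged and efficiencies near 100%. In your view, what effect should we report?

CDKN1A mRNA begins with transcription, and its level at harvest reflects production and decay over two days of knockdown and one hour of peroxide. In HeLa S3 cells, HPV E6 keeps p53 low, and CDKN1A also responds to p53-independent signals. A change therefore need not reflect p53 activity, and it may have been present before peroxide was added. This limits the mechanistic interpretation but does not alter the comparison between the treated groups. Agreement with the second siRNA would make an off-target explanation unlikely.

From the culture, the transcript could be lost with detached cells, degraded, left behind during extraction or incompletely copied into cDNA. To account for the result, these steps would have to recover CDKN1A four times better in one group while leaving the reference transcripts unchanged. General losses would shift the references too, and such a large selective loss across independent cultures is implausible.

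In the PCR, the resulting cDNA doubles each cycle, so an earlier threshold crossing means more starting template. Genomic DNA or primer products could add signal, but they would have to supply three quarters of it in the knockdown samples alone, which is unlikely at cycles 22 to 24. With unchanged references, ΔΔCt is 22 minus 24, or −2, and relative abundance is 2 squared, or 4. Even at 90% efficiency, the estimate would be about 3.6.

The effect to report is that OXR1 depletion increases CDKN1A mRNA about fourfold, a log2 fold change of +2, relative to control siRNA in peroxide-treated HeLa S3 cells.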